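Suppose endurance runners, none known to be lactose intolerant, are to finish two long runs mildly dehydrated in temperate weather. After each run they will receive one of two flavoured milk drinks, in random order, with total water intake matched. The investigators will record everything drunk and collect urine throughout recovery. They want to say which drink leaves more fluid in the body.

**1. What does the standard calculation miss?**

The standard calculation is retention = (intake − urine)/intake. Any water that does not appear as urine is scored as kept, including water passed in stool. That matters because the carbohydrate in flavoured milk is incompletely absorbed after prolonged running, even in people with no known lactose intolerance. Unabsorbed carbohydrate holds water in the bowel. Some runners notice nothing, while others get diarrhoea. The formula therefore overestimates retention, and without stool records its result should be presented as an upper bound.

**2. Each runner takes both drinks. Doesn't the error cancel?**

It cancels only if the two drinks cause equal stool water losses. Pairing removes stable differences between people, but a loss caused by one of the drinks stays in the comparison. A drink could send less water to the bladder, send more out through the bowel, and be wrongly declared the winner. How often this really reverses a ranking is not established, so the investigators must check their own data.

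**3. What should they record, and how should they decide?**

For the whole urine collection period, they should log each runner's bowel movements, with consistency and approximate mass. A session with no movement is entered as zero and stays in the analysis.

Next, they identify the drink that gives less urine. For each runner, they calculate the urine saved on that drink and the extra stool passed on it, both relative to the other drink. They then compare the averages, taking a gram of watery stool as roughly a millilitre.

If the extra stool is small beside the saving, they can trust the urine ranking. If it rivals the saving, they should report the ranking as unresolved, unless they can measure stool water. In that case they should rank the drinks by (intake − urine − stool water)/intake.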